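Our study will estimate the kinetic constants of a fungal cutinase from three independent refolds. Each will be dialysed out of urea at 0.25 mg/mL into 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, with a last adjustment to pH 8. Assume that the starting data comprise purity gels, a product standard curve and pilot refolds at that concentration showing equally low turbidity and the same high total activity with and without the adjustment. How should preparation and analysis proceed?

All three refolds will use buffer adjusted to pH 8 after the arginine has dissolved. The free base lifts dilute phosphate to roughly pH 10–10.5, and reversing that rise is a problem when a protein relies on the alkalinity to avoid aggregating as it folds. The pilot already answers that question for this cutinase under our conditions. Untitrated buffer would be chosen only if it recovered more activity, and here it recovers the same.

After dialysis, each preparation will be centrifuged, and the volume and protein concentration of its supernatant will be recorded. Initial rates will be measured at a fixed temperature and assay pH, over substrate concentrations on both sides of Km. We will subtract enzyme-free blanks and convert absorbance to product with the standard curve.

For each refold, we will fit v = Vmax[S]/(Km + [S]) by nonlinear regression and divide Vmax by the enzyme concentration to obtain an apparent kcat. We will report the mean and standard deviation of each constant across the three pH 8 preparations.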